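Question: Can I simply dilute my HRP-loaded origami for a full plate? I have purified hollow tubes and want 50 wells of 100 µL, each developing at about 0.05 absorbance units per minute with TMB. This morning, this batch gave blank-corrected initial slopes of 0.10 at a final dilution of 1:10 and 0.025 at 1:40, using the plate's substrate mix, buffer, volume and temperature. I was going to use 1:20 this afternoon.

Best answer: Yes. Trouble arises when people choose an origami concentration from what works for free HRP. Tubes can be roughly five times slower per mole with oPD and slower still with TMB, yet well-loaded closed cages can approach ten times free turnover with ABTS. Results differ between labs and nobody has isolated why, so each construct needs checking under its own assay conditions.

Your slopes already come from this batch under those conditions, and they scale with dilution. Use 1:20, which takes 250 µL of stock plus spare, and include your normal blanks.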